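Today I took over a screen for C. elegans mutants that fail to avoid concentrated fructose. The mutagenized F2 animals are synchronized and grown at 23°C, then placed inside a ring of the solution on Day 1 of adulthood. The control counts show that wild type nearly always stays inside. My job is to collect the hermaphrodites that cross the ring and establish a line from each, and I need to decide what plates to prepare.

The usual approach is to put each selected worm on its own plate and let it self-fertilize, which fails when selection comes so late that its sperm are spent. For selection around Day 4, I would give 25 µM FUdR from 48 to 72 hours after egg preparation, withdraw it, and add young males after the assay. That combination can yield more offspring than mating alone.

My animals are selected on Day 1, however, with most of their self-progeny still to come. They need neither the pulse nor males. Selfing also keeps a homozygous recessive mutation homozygous, so I can retest the very next generation.

I will prepare ordinary seeded, drug-free NGM plates. I will run the assay without sodium azide, promptly move each escaper to a separate plate, and let it lay. When its offspring reach Day 1, I will test them alongside wild type of the same age. Lines that cross the ring consistently will be frozen and backcrossed as usual.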